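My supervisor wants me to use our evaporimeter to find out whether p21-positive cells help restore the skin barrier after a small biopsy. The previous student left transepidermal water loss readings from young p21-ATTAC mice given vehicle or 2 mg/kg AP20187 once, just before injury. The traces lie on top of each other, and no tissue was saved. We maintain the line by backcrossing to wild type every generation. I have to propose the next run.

I'm tempted to move the injection later, but backcrossing means these carriers had only one transgene copy. That may be too little for one dose to kill the cells. Without tissue, I have to call the old run inconclusive.

I'll keep the regimen and change the genotype. Intercrossing carriers gives one quarter homozygotes, which I can identify with an assay for both the inserted and empty locus. They will fill the drug and vehicle groups, with heterozygotes and drug-treated wild types alongside.

The original timing makes sense, because cells at the margin translate stored p21 mRNA as early as an hour and a half after injury and matter most at the start. I'll concentrate on days 1–3, pairing water loss readings with photographs normalized to day 0, since barrier recovery and closure can differ.

This reasoning rests on one line, and findings elsewhere are mixed. To check it here, I'll collect wounds at 24 hours and count cells containing p21 protein in dermis and epidermis separately for each genotype.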